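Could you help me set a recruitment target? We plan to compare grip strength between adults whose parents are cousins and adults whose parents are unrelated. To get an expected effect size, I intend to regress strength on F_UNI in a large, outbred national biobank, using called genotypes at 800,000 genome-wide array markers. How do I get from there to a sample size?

First replace F_UNI with F_ROH, the genomic share in homozygous runs exceeding 1.5 Mb. F_UNI flattens slopes by a factor of roughly var(F_ROH)/var(F_UNI), especially in outbred biobanks, and halving an effect quadruples the calculated sample size.

Experience varies between labs, so run each predictor alone and both together in your biobank. Check that the slopes follow that factor and that F_UNI contributes little alongside F_ROH. Unless they plainly behave otherwise, multiply the F_ROH slope by your groups' expected inbreeding difference, 1/16 for first-cousin parents, and base your power calculation on that.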